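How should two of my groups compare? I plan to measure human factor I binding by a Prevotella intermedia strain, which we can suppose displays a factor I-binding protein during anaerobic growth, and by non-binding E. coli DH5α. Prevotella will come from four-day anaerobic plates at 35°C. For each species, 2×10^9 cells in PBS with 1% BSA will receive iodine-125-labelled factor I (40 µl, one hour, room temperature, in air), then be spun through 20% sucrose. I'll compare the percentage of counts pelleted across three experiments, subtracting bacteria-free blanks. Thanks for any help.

The detail that stands out is that Prevotella intermedia is an obligate anaerobe, and your binding step takes place in air. Some cells may lose viability during harvesting and the hour of incubation. For that to change the comparison, however, binding would have to require living cells, or oxygen would have to destroy or remove the binding protein within that hour.

Neither is likely. The protein was made and displayed during anaerobic growth, and capturing factor I is a passive interaction that needs no metabolism or new protein synthesis. An oxygen-stressed cell generally keeps its outer membrane and surface proteins over this timescale, and it sediments through sucrose whether or not it could still form a colony. Working in air should therefore make little difference.

The rest of the assay suits the question. With 2×10^9 cells in such a small volume, binding sites are concentrated, which favours capture of the tracer. BSA limits nonspecific sticking, and the sucrose cushion separates cell-bound factor I from free protein, which stays above it. The bacteria-free blanks account for label that reaches the bottom through carryover or aggregation.

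You should see a clearly higher percentage of counts in the Prevotella pellet than in the DH5α pellet in all three experiments. After blank subtraction, DH5α should sit near zero, perhaps with a small residue from fluid trapped among the cells. The exact Prevotella percentage depends on the abundance and affinity of its binding protein, so it cannot be predicted from the design alone. Calculate each value as pellet counts divided by pellet plus supernatant counts, subtract the blank percentage, and plot the three experiments with their mean. Report the gap in percentage points, since a ratio to a near-zero DH5α value would be unstable.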